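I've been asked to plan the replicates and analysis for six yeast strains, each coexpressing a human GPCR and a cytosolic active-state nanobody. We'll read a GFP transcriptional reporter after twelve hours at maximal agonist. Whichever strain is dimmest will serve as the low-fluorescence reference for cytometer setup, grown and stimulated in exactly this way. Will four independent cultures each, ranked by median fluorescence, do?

This resembles a hunt for blockers by dimness, where a coexpressed binder may change the quantity of its target as well as its activity. In yeast, active-state nanobodies can amplify angiotensin receptor responses twofold to more than tenfold without shifting baseline, probably because extra surface delivery outweighs G protein competition. Other pairs inhibit. Choosing dim cells can therefore lose excellent binders.

That error requires me to treat brightness as evidence about binding. All I need is a strain that is dim under these very conditions. Chaperoning may well occur, but its contribution is already included in the property I'm choosing.

I'll grow four cultures per strain on separate days, average their medians, and take the lowest. If two are indistinguishable, either will serve.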